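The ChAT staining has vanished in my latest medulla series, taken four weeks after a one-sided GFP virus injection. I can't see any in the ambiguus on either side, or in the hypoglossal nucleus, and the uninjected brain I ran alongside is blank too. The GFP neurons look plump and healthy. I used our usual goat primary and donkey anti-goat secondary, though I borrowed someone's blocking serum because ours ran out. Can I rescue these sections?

Probably, yes. My bet is that you borrowed normal goat serum. Your anti-goat secondary would bind the goat IgG in it, especially if the serum was also in the antibody diluent, leaving little to detect the primary. Blank hypoglossal nuclei and a blank uninjected brain point to a staining failure, so there is no reason to blame the virus. Check the label on that tube first.

If you have a spare series, staining it with donkey serum is the cleanest fix. For the used sections, try two or three before committing the rest. Soak off any coverslips in PBS, then wash in several changes of PBS with 0.3% Triton, continuing overnight at 4°C. Block for an hour in 5% normal donkey serum and repeat the goat primary at your usual dilution for about 48 hours at 4°C. Wash, then apply freshly diluted secondary for two hours at room temperature. Include a section that never touched the borrowed serum, and judge by the hypoglossal nucleus.

The catch is that goat IgG left in the tissue may give diffuse background. If so, switch to a rabbit anti-ChAT validated in mouse, with a cross-adsorbed donkey anti-rabbit secondary in a different channel from the old one, ideally far red. I would go straight to that if the sections are irreplaceable. Should the GFP fade with the extra handling, chicken anti-GFP will recover it, but use a donkey secondary there too.

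If the serum turns out to be donkey, suspect an omitted or wrong antibody next, followed by a bad aliquot. Put an old, good slide on the microscope to confirm the imaging settings, then test the secondary with another goat primary that you trust. If that works, replace the ChAT aliquot, and if it doesn't, replace the secondary. Meanwhile, the sections will keep for weeks in the dark at 4°C in PBS with 0.02% azide.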